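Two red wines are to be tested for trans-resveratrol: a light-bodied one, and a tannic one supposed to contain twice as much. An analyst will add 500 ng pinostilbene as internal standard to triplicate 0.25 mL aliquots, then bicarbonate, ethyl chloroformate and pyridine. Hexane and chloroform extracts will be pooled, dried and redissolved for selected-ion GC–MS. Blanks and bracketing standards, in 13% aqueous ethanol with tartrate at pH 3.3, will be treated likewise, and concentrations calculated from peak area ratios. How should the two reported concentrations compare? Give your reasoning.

In alkaline solution, ethyl chloroformate converts phenolic hydroxyl groups into ethyl carbonates, making resveratrol extractable and suitable for gas chromatography. Pinostilbene, its monomethyl ether, goes through the same reaction, extraction and injection, so the area ratio corrects for losses that the two share.

Could the tannic wine behave differently from the simple standards? To distort a twofold comparison, its constituents would have to affect resveratrol substantially more or less than this very close relative. Competition for reagent is unlikely to do that: 0.25 mL of red wine holds roughly ten micromoles of phenolic groups, whereas a usual dose of tens of microlitres of chloroformate supplies hundreds. The standards already match the ethanol and acidity, polymeric tannins do not travel through the column, and selected-ion monitoring excludes most other signals. Any remaining bias should be small beside a factor of two.

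The tannic wine should therefore be reported at about twice the trans-resveratrol concentration of the light-bodied wine, within replicate scatter, if it does contain the amount supposed.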